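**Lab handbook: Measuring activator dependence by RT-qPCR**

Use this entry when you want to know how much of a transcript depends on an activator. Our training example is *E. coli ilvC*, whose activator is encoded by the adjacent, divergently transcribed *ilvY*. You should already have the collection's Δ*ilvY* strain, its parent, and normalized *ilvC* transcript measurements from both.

1. **Map the deletion before calculating fold changes.** Find the construction primers' homology arms in the parent genome, since everything between them was replaced. If the records are missing, sequence both cassette junctions.

2. **Inspect both strands in the current annotation.** Look for lost coding sequence, promoters, ribosome binding sites and regulator binding sites. A missing promoter lowers the transcript even when the qPCR amplicon is intact, and it does so in every replicate.

3. **Record any damage to *ilvC* or its control region as a combined disruption.** Such a strain cannot measure regulation, and excising the cassette returns none of the lost DNA.

4. **Replace a damaged strain.** Delete only within *ilvY*, spare the intergenic region, and sequence the junctions, so that the target keeps its control elements.

5. **Repeat the measurement with controls.** Include the parent, an *ilvC* knockout lacking the amplicon to show background, and an unrelated knockout with the same cassette to reveal marker effects.

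6. **Supply *ilvY* alone on a plasmid.** This should rescue a clean deletion, but it cannot repair a broken target.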